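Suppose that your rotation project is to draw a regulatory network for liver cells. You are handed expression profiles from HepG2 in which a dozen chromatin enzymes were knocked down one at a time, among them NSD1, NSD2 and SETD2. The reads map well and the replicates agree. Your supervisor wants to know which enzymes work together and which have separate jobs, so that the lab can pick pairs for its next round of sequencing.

Most of you would correlate the profiles, see little overlap between NSD1 and NSD2, and announce a division of labour. But HepG2 carries about a hundredfold less NSD1 mRNA than TBP mRNA, or lower still. That profile is probably noise plus off-target silencing, and off-target silencing replicates very well.

So make every node earn its place. In the controls and one outside dataset, take a million times each enzyme's value and divide by the protein-coding total. Set that beside TBP, and question anything under roughly one.

Before assigning new libraries, check the lab's own cells by western blot and RT-qPCR. Include an expressing line, omit reverse transcriptase from one reaction, and look at raw Cts. Yes, NSD1 phenotypes have been published in HepG2. We don't know how to reconcile them, which is why you test your flask. A band of the right size that knockdown removes keeps the node.

Delete undetectable enzymes, rebuild the network from confirmed knockdowns, and choose pairs among those. Verify the important edges with different siRNAs.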